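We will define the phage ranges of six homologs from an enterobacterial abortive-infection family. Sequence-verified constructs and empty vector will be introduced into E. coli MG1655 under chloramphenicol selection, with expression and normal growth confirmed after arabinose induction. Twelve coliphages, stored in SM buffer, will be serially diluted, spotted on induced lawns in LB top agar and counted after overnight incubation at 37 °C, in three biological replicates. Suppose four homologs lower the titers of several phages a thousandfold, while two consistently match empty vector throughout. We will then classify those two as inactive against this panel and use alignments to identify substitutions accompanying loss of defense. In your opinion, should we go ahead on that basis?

The first thing that could run out is arabinose, since MG1655 consumes it. However, plaques are largely established in the first several hours, expression has been confirmed, and four homologs protect under the same conditions, so depletion is an unlikely main explanation. Normal growth argues against toxicity, and countable plaques on empty vector show that the phages survive storage and adsorb adequately in this medium.

Next we should ask how much inhibition it takes to lose a plaque. Suppose a phage normally releases roughly a hundred progeny per cell, with time for about six rounds before the lawn matures. A defense that aborts nine infections in ten still leaves an average of ten progeny per round, allowing up to a millionfold amplification. If abortion is all or nothing, counts should fall about tenfold because most founding infections die. But if the defense acts late and cuts every burst from a hundred to ten, nearly every founder can still make a plaque, perhaps a smaller one. Diffusion and host supply already limit plaque growth, so a large loss of reproductive capacity can leave the count unchanged.

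The thousandfold reductions therefore show convincing defense, while matching empty vector shows only that plaque formation survived. The six homologs could lie along a gradient of strength or speed, with two falling just short of the threshold. Repeating the spots would reproduce that threshold, and our alignments would then attribute loss of defense to substitutions in proteins that still work.

I am fairly confident that this is a real risk of misclassification, although the two may prove inactive. We should run the screen with one addition: before labelling them or interpreting substitutions, challenge both in induced liquid cultures at low multiplicity, following growth and phage yield over the first few cycles beside empty vector and a protective homolog. Only those that also match empty vector there should be called inactive against this panel.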